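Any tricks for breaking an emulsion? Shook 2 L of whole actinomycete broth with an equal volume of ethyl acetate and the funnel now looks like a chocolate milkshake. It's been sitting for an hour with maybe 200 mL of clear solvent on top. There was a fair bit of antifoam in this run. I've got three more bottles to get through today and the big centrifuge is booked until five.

Filter it through Celite. Mycelium is probably holding the emulsion together, helped by the antifoam, so more standing won't do much. Decant the clear solvent, stir roughly 50 to 100 g of Celite into the rest, and pull it through a 2 cm pad in your widest Buchner funnel. Use gentle vacuum in the hood and scrape the surface when it clogs. Rinse the cake with ethyl acetate, since it may hold product, and return the filtrate to the separating funnel.

If it still won't split, or you have no Celite, try these on 10 mL portions and scale up the winner:

- Dissolve about 1 g of NaCl in it, which increases the density difference and pushes ethyl acetate out of the water.
- Add half a volume more ethyl acetate and swirl gently.
- Warm it to 35 °C in a water bath, loosely capped, if your compound tolerates that.

Save any stubborn interface for five o'clock, then spin at 3,000 to 4,000 × g for ten minutes. Use sealed, solvent-compatible bottles, never polycarbonate, and check that the centrifuge is approved for flammables.

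For the other three bottles, filter the broth with 20 to 30 g of Celite per litre before adding any solvent. Add about 100 g of NaCl per litre to the filtrate and extract three times with a third of a volume, inverting gently and venting often. Soak the cake in acetone for 30 minutes, filter, evaporate the acetone and extract the watery residue with ethyl acetate to recover anything cell-bound.

If time runs out, shake each bottle with 20 to 50 g/L of prewashed HP-20 or XAD-16 for a few hours, or overnight in the cold. Collect resin and cells together, rinse with water and elute with acetone or methanol.

Keep the aqueous layers until you've checked recovery, and expect some antifoam in the extract, which will inflate the crude weight.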